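You find the growth factor FGF1 on beads coated with a mutant receptor, and you conclude that the mutant still binds it. Too fast! For reasons unknown, FGF1 can stick to those beads with no receptor present at all.

Now take salmon mucus, soaked up in gauze and spun out for analysis. Its antibody level reads low, probably because the gauze keeps some. So when a handling material retains your molecule, you see too much on the solid or too little in the liquid.

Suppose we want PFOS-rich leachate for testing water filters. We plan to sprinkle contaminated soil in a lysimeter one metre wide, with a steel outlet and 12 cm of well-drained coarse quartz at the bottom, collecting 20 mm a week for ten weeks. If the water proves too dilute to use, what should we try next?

Before fetching dirtier soil, ask what handling material could be keeping our product. The sand is our gauze, and since we collect the liquid, we might reject a perfectly good source. One difference matters: PFOS sits mainly on the boundaries between air and water in the drained bed. Soak the sand in a beaker, as you would test beads, and it will look innocent.

Yet each drained centimetre can hold PFOS back for roughly 65 mm of drainage, give or take severalfold. We need around 780 mm, and we have 200. So extract the sand with its pore water to look for the missing PFOS. Then rebuild without it, trying fine stainless mesh on a perforated plate and aiming for under 20 mm of delay. Verify that by running PFOS alongside bromide at the real, unsaturated sprinkling rate.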